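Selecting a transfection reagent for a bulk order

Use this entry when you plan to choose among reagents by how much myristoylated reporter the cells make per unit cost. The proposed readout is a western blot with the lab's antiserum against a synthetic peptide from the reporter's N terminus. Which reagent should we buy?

1. Tag the reporter's C terminus and quantify that tag. Gly2-dependent acylation hides intact, short Plasmodium calpain fusions from one N-terminal peptide serum, so treat ours as at risk. A blank serum lane does not prove failed delivery or cleavage.
2. Include a tagged G2A reporter, because it provides an unmyristoylated reference.
3. Strip the tag blot and reprobe with the serum. A clearly lower serum-to-tag ratio in wild type than in G2A reveals undercounting.
4. Order the reagent that gives the most loading-corrected wild-type tag signal per unit cost.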